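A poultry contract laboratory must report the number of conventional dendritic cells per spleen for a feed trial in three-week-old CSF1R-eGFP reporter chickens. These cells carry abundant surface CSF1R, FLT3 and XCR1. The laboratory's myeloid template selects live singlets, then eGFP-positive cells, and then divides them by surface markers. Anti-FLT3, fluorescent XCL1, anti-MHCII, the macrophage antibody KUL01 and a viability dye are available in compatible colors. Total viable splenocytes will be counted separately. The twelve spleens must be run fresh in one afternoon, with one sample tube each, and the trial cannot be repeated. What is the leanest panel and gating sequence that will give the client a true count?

We should look at what each label does to the count, starting with the one that comes with the bird. The eGFP reports a transgene driven by selected CSF1R regulatory sequences, which need not track the endogenous protein in every lineage. Abundant surface CSF1R therefore doesn't guarantee that every dendritic cell is green. If some are dim or negative, the template discards them before we see their markers, and the remainder still looks like a convincing population. Feed could also shift reporter brightness, so we can't assume an equal loss across groups. Dropping that gate costs us nothing.

Can the surface reagents manage alone? FLT3 also marks progenitors, but requiring XCL1 binding should remove most of those. XCL1 is an active chemokine and can drive receptor internalization, though ordinary cold staining limits that. MHCII is shared with B cells and macrophages and varies with dendritic cell maturity, so it adds little specificity, and demanding bright staining could lose immature cells in these young birds. KUL01 would remove macrophages, but they should already fall outside a FLT3 and XCR1 double-positive gate. The viability dye earns its place, because dead cells can bind both reagents.

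Then we multiply by a separate total. Chicken erythrocytes and thrombocytes are nucleated, so a counter may include cells that our scatter gate excludes. The fraction and the total must describe the same population, or every result will be scaled wrongly.

We'll stain cold with viability dye, anti-FLT3 and XCL1, then gate live singlets followed by FLT3/XCL1 double positives, with no eGFP gate. Multiply their fraction by total viable splenocytes, using the same suspension and cell inclusion criteria for both measurements. Missing reporter-dim cells is a risk rather than an established loss here, but we can be fairly confident of this count either way.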